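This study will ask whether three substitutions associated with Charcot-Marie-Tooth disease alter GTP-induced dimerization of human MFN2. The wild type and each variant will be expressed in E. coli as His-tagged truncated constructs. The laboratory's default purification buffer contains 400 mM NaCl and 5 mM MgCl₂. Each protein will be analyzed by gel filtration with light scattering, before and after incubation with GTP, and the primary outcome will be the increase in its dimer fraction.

A quick analysis could report that wild-type MFN2 barely responds to GTP, when most of it had dimerized before the assay began. In the default buffer, this protein retains GTP or GDP from the bacteria and purifies largely as a dimer. Little monomer remains to assemble, so every comparison with a variant would rest on a misleading reference. All four proteins will therefore be prepared under conditions that give empty wild-type monomer.

1. Lysis and Ni-NTA binding, washing and elution will take place at pH 7.5 in 1 M NaCl, without magnesium.
2. Eluates will be dialyzed overnight against 800 mM NaCl. The dialysis buffer and any tag-cleavage reaction will also be magnesium-free.
3. Magnesium will first be supplied during gel filtration, in 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.
4. A known quantity of each protein will be denatured, and the released GDP and GTP will be quantified against standards by HPLC at 254 nm. Occupancy will be calculated as total moles of nucleotide divided by moles of protein.
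5. A separate, untreated aliquot will be examined by gel filtration with light scattering to confirm that it is monomeric.

Both checks will apply to every variant. A monomeric mass is insufficient evidence of an empty site, since stripped MFN2 can bind GDP and remain a monomer.

The outcome will be the dimer mass fraction with GTP minus the fraction without it, at matched protein concentrations and incubation times. Even after stripping, apparent binding capacity can be as little as roughly half a site per molecule, so the analysis will not force the maximum response to equal complete dimerization. Only batches shown to be both nucleotide-free and monomeric will enter the comparison between variants and wild type.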